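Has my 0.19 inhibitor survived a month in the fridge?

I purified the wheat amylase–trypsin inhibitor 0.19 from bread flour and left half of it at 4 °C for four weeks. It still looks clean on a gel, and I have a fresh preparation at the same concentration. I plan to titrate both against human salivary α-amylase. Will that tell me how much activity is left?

Best answer: Yes, go ahead. The choice of enzyme becomes a worry with recombinant wheat inhibitors, which can fail to inhibit either amylase or trypsin even when fresh, leaving no baseline. Yours came from flour, and native 0.19 is an established inhibitor of salivary amylase.

Preincubate a dilution series of each sample with the enzyme, add substrate, and measure linear rates against a matched buffer control. Find the concentration giving 50% inhibition (IC50) for each, then report percent activity remaining as 100 × IC50(fresh) / IC50(stored).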